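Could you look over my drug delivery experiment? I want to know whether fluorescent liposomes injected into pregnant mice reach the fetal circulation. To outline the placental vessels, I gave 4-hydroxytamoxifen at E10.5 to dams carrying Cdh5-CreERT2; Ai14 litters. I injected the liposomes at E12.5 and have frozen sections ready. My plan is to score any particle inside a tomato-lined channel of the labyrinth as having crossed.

That rule would score liposomes still in maternal blood as transferred. Your induction marks fetal endothelium and some 70% of blood progenitors, but also the sinusoidal giant cells and first syncytiotrophoblast layer surrounding maternal channels. The second layer escapes labeling.

1. Stain the first layer with MCT1 and the second with MCT4, and resolve them confocally.
2. Confirm that tomato overlaps MCT1 but spares MCT4, since supporting evidence is sparse.
3. On adjacent sections, score particles as having reached fetal blood only when they lie within Endomucin-lined vessels.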